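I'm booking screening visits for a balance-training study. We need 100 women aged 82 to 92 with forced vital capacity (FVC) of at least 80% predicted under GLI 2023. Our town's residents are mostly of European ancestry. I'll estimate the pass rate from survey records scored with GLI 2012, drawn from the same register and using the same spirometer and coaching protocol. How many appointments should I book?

Most people would worry that the survey represents a different population, but you are recruiting from the same register.

I would look instead at your threshold, which will rest on a curve drawn through several populations. When their proportions change along such a curve, it tilts toward the one gaining ground. Fly researchers meet this when slow-growing cells cover more wing tissue in females, for reasons unknown: a female-heavy sample imitates a successful treatment.

In GLI 2023, the oldest data are heavy in Europeans, who have the largest predicted volumes. That probably props up the prediction, and with it the litres needed to qualify. Borrow the old pass rate, or assume it improves, and you risk running out of appointments.

Giving each group one weight per sex does not balance the groups at every age, and the refitted curve can leave the range of the earlier ones. At average height, GLI 2023 FVC is above even the 2012 European prediction after about 78 in women and 91 in men, so expect your candidates' percentages to drop. Rescore each survey woman in your age range as old percent predicted × old prediction / new prediction. Find the fraction still reaching 80%, divide 100 by it, and add your usual allowance for refusals and missed visits.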